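## A few bad labels can dominate a benchmark score

In Nutrition5k, a food-image benchmark whose reference nutrient values are summed from recorded ingredients, a few official labels are physically implausible, such as a serving weighing several kilograms. Such errors in under 1% of test dishes inflate error metrics for predicted mass, energy and fat. For these targets they also widen the Bland–Altman limits, the range expected to hold 95% of differences between prediction and reference, by up to tenfold. Carbohydrate errors are inflated less. Scoring against the published labels unchecked therefore makes a model look much less precise than it is.

## How one ingredient weight distorts the result

An inflated weight corrupts every nutrient total in proportion to that ingredient's content. The model still predicts an ordinary portion, leaving a huge residual that shifts the apparent bias toward underestimation.

Rarity is no protection. If k of n labels are too high by a large amount E, mean absolute error (MAE) rises by about kE/n, while residual variance rises by about kE²/n. Agreement limits and root mean squared error therefore suffer most.

## Audit and correct weights before scoring

Look at each target's extremes for impossible values. Also look for unusual ingredient weights and ingredients that do not sum to the stated dish mass, because a plausible total can hide a corrupt component. Correct gross weight errors and recompute mass and all nutrients. Base changes on independent evidence, such as the dish photograph, since a large residual alone may only mark a difficult dish.

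Correction is a partial remedy, as it leaves problems such as unlisted ingredients. If you also retrain on corrected labels, small gains may partly reflect retraining or run-to-run variation.

To measure the distortion in another dataset, score one fixed set of predictions against the original labels and against labels corrected without seeing those predictions. The change in MAE and agreement limits shows how much the errors you found matter.

## When published labels are adequate

In Nutrition5k's standard test split, uncorrected labels generally do not inflate protein MAE, and the same models generally have the worst MAE with either set of labels. Original labels are also needed for comparison with scores published on them. The arithmetic applies to any reference summed from components, but how often other benchmarks contain gross errors isn't established, nor is the effect of small, widespread or understated errors.

By default, audit even official labels and correct gross errors before judging accuracy. A workable way to keep comparability is to report both original and corrected results, stating how many records changed.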